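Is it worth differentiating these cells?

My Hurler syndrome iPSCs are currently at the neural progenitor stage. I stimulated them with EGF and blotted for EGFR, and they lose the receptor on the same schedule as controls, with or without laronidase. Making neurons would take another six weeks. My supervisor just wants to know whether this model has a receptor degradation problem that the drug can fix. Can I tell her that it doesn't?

**Accepted answer**

Not yet. Make the neurons, and add a second receptor when you do. A storage defect can emerge only after differentiation and still spare EGFR. CAR, the coxsackievirus and adenovirus receptor, enters via lipid rafts and can persist in diseased neurons until enzyme is supplied. Changing only the cell stage or only the receptor could miss that.

Set up control, Hurler and laronidase-treated Hurler neurons, keeping progenitors for comparison. Give separate wells EGF or, for CAR, recombinant canine adenovirus type 2 fiber knob at 200 ng/mL for 15 minutes at 4°C. Chase without ligand at 37°C. Try 0, 0.5, 4 and 24 hours for EGFR and 0, 0.5 and 2 hours for CAR, adjusting until control neurons clearly lose both.

For each receptor, plot 100 × (receptor/actin) ÷ (starting receptor/actin). Retention of CAR alone indicates a cargo-selective defect, and renewed loss with laronidase indicates rescue. LAMP1 co-staining will check lysosomal delivery.

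Hurler cells may behave differently, as the supporting evidence is slim and from a related disease. For now, tell her only that your progenitors degrade EGFR normally.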